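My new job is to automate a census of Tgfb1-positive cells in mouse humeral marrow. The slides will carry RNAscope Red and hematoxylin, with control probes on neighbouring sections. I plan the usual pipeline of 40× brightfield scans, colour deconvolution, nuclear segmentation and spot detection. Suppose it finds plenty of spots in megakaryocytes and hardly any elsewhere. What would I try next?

Every stage of that pipeline relies on one picture, in which a weak absorber sits among strong ones. Where little light gets through anyway, a small extra deposit makes little difference, and software has little contrast to recover.

For me, that means dots lost among the jammed nuclei of small marrow cells. The large, strong expressers would survive, giving a tidy census with far too few positives. Lowering the colour threshold might just add specks of chromatin.

So I'd change the input before tuning anything. The red chromogen is fluorescent, and I should reimage the same slides with a TRITC/Cy3 filter before letting the program assign any negatives. I'll register the two images, keep brightfield for segmentation, and move spot detection to fluorescence. Intensity, size and dots-per-cell cutoffs will come from the negative probe at identical settings, aiming for fewer than 1% of its cells passing. That rule isn't validated, so I'll see whether modest changes alter the conclusion. The program will output "not detected" only when a cell falls below the fluorescence cutoff and the positive control shows preserved RNA.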